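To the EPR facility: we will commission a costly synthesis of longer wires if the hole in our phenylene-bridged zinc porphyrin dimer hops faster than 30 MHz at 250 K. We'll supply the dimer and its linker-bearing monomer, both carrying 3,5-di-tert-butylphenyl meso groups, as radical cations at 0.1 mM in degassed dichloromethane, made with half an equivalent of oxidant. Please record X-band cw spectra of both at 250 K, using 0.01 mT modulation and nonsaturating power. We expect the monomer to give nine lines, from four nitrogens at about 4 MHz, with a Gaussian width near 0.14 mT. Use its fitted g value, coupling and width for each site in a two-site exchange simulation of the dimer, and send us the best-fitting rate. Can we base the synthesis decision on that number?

I first want to know whether the spectrum is sensitive near 30 MHz. Four nitrogens at 4 MHz spread the resonance over tens of megahertz, so it should be. Modulation at 0.01 mT is well below the linewidth, and saturation and oxygen are dealt with. Half an equivalent of oxidant limits dication formation but leaves neutral molecules for intermolecular exchange. Even assuming a diffusion-limited 10¹⁰ per molar per second, though, 0.1 mM gives only about 10⁶ per second. The bulky aryl groups discourage stacking, and dichloromethane is still fluid at 250 K.

But those aryl groups and the linker also carry protons, which makes me ask what the 0.14 mT width represents. Relaxation in solution gives Lorentzian lines, so a Gaussian width most likely reflects unresolved proton couplings. Hopping averages those just as it averages the nitrogen couplings. In the fast limit, twice as many protons each couple half as strongly, and their width falls by √2, to about 0.10 mT. A simulation that gives each site a fixed 0.14 mT width misses that narrowing.

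Is that enough to matter? Assuming the width is peak to peak, it contributes a variance of about 3.8 MHz², against 42.7 MHz² from the nitrogens. Fast exchange should halve the total to about 23.3 MHz², whereas the proposed model stops at 25.2 MHz². That is only 4% in width, but once the nitrogen structure has washed out, the rate is read largely from modest residual broadening. A model that is too broad can compensate by hopping faster, so it could fit convincingly while lifting a rate somewhat below 30 MHz above the threshold. A very slow dimer would still be recognisable, but the likely error favours an unwarranted synthesis.

I would not base the decision on that number as specified. I am confident the fixed width is the wrong treatment if protons dominate it, and less sure how large the bias is. I would record the spectra as planned, fit the monomer with explicit proton couplings plus a residual Lorentzian width, and let those protons exchange along with the nitrogens in the dimer simulation. Commission the wires only if that fit's lower confidence limit exceeds 30 MHz.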